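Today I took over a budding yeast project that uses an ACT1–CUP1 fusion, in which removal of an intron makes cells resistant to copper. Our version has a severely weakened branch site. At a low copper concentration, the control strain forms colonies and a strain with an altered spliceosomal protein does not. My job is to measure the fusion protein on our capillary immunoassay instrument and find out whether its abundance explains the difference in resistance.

The natural first move is to load lysates from the very strains that were plated. But a trace of fusion protein may be enough to survive low copper while giving no peak above baseline. Two flat traces would tell me nothing about the size of the defect.

I will instead assemble a range of reporters, from the intact intron through mild branch site changes to our severe one, and test each in both strains on copper and on the instrument. The severe allele stays as the growth reporter. For protein, I want an intermediate allele that gives a solid control peak and a clearly smaller mutant peak. It is fine if both strains then survive our usual copper dose.

The intact intron goes in every run to prove detection works. If it gives a peak while a test pair stays flat, I will move up in reporter strength. I do not know this instrument's limit for our fusion, so I will check with diluted lysate, then report the full series beside the plates.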